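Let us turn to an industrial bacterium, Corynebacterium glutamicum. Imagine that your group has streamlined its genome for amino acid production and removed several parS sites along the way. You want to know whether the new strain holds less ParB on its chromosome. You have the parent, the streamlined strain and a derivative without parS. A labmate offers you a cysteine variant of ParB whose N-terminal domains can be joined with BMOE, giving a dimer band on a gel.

Would that band count bound molecules? It counts gates that are shut right now. In Bacillus subtilis, normal ParB crowds around parS yet barely cross-links, apparently because hydrolysis leaves many gates open. Block hydrolysis with E78Q, and gates shut largely without parS. Neither version measures loading, and you would have to test your homolog separately. So keep the normal enzyme and do anti-ParB ChIP-qPCR. Divide recovered DNA by input at each site, its flanks and a distant locus, and subtract the parS-free baseline. For totals, integrate background-subtracted ChIP-seq signal across whole enriched regions.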